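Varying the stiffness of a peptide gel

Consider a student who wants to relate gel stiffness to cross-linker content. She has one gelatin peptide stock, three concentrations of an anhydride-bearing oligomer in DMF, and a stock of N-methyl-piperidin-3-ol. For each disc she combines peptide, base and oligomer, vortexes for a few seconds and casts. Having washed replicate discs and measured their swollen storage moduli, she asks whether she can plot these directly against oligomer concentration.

She can. Mixing history would confound such a plot if concentrated K₂HPO₄ supplied the base. That salt causes a temporary precipitate in peptide solution, and unless it is redissolved before the oligomer arrives, a low modulus may reflect an uneven network. Her discs were made with an organic base, for which a brief mix of all three components is adequate.

She should therefore plot each disc's modulus against final oligomer concentration, show the mean and spread at each level, and interpret the trend as an effect of formulation.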